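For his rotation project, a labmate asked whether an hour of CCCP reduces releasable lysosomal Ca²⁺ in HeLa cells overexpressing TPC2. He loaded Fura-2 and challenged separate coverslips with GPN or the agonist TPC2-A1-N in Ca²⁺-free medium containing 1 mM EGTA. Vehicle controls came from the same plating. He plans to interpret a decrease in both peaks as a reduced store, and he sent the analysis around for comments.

His interpretation is appropriate, and he can finish the analysis as planned.

The question to ask after an oxidative pretreatment is whether it has sensitized the channel being stimulated. That happens with mammalian TRPML1, where sustained ROS exposure can promote a leak that lowers the GPN response while easier opening raises the ML-SA1 peak, even in overexpressing cells. An agonist peak is then a poor guide to the amount stored.

Here the agonist acts on TPC2, which is insensitive to this oxidant activation. Any calcium lost during pretreatment, including through native TRPML1, should lower the driving force without a compensating oxidant effect on TPC2 opening. He has no reason to expect that reversal or to add experiments looking for it.

He should subtract the resting signal, calculate CCCP over vehicle for each stimulus, and summarize across independent platings. Two ratios below one would support a smaller releasable pool. His report should carry the usual qualification that cytosolic Fura-2 measures the store indirectly and that GPN can recruit some ER calcium.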